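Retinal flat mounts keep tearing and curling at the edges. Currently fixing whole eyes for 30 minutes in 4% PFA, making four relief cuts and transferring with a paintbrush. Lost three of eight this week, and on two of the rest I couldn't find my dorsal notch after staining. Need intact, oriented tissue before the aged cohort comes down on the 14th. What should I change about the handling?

Your retinas are probably underfixed, since PFA penetrates an intact eye slowly. Assuming these are mice, puncture the cornea, fix for 10 minutes, remove the cornea and lens, then fix the eyecup for another 45 to 60 minutes at room temperature. Check that your fussiest antibody tolerates this.

- Mark the dorsal cornea before enucleation, then make one unmistakably deep dorsal relief cut while the retina is still in the cup. Small notches get lost among tears.
- Remove the vitreous and trim off the ciliary margin, since both pull the edges inward.
- Make the other three cuts about halfway to the disc, each with one stroke of sharp spring scissors.
- Transfer with a cut-off plastic pipette rinsed in BSA, and stain in one well, changing solutions around the tissue.
- Mount ganglion cell side up, wick away the buffer, and support the coverslip with spacers. Use the brush only to unfold petals.

If they still curl, flatten them onto a nitrocellulose filter before the main fixation and stain them on it. If you lose orientation, S-opsin staining is strongest ventrally in C57BL/6 mice.

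Practice on your oldest spare animals before the 14th. Keep left and right eyes separate so you can assign nasal and temporal, and photograph each retina after cutting.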